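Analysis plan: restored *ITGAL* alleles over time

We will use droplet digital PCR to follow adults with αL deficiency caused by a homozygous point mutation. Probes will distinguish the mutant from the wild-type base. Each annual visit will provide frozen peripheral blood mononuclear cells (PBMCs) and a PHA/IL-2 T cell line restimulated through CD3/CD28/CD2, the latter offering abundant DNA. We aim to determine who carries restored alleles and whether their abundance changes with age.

The primary analysis will use DNA from uncultured PBMCs. Expanded lines show no detectable surface LFA-1 even in carriers of revertant cells, so their DNA cannot be assumed to represent blood, however sensitive the instrument.

For each allele, copies per droplet will be calculated as −ln(fraction of droplets negative for that allele). The endpoint is wild-type copies divided by total copies. Revertants making up 2% of PBMCs, each with one restored allele, would give about 1%.

A second uncultured aliquot will be stained for αL and T cell subsets. Positive cells will be sorted and sequenced directly, which also detects compensating mutations that the probes would miss.

Failure of revertant memory cells to proliferate with PHA or CD3/CD28 has been observed only informally. Where cells permit, we will check it by five-day dye dilution in unsorted PBMCs, staining αL only on a baseline aliquot and at harvest.

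Negative results from lines will be treated as uninformative. Any visit lacking uncultured material will be recorded as missing, and a new draw requested.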